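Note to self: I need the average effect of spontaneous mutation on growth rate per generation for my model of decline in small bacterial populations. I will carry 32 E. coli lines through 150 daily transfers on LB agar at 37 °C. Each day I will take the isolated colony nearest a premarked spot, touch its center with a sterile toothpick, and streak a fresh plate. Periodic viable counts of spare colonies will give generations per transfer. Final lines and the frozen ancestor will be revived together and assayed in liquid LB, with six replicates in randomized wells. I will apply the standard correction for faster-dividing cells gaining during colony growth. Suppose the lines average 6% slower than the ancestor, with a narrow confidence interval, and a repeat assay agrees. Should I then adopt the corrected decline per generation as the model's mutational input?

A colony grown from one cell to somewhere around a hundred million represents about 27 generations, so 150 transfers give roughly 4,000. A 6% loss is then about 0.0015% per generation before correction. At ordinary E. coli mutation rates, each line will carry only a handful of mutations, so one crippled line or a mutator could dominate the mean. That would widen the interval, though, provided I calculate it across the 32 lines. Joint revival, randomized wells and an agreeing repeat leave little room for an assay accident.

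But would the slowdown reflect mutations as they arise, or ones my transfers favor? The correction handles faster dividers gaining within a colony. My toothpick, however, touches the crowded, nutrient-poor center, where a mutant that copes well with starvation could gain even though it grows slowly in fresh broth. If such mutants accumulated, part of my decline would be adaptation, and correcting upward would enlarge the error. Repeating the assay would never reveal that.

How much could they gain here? Nothing I plan to measure would tell me, because all 32 lines are sampled the same way. A day sounds short, but a small amount of experimental evidence from E. coli colonies suggests that the picking site matters even with daily transfers. Repeatedly taking the center tends to give slower, more stress-tolerant lines, taking the edge gives faster ones, and whole colonies give growth rates in between. The genetic changes responsible are not established, and I cannot say how many of my six percentage points would come from this, so I have no sound amount to subtract.

The remedy has to be in the transfer itself. At the same time each day, I will lift the entire colony nearest the mark, including its rim, vortex it thoroughly in 1 mL of sterile phosphate-buffered saline, and streak from that mixture, giving every viable cell an equal chance of founding the next colony. Counts of these suspensions will supply generations per transfer, and the standard correction will then address the bias it was meant for.

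So the answer is no. The center-picked decline is likely to be exaggerated, and my model's input should come from lines propagated through resuspended whole colonies.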